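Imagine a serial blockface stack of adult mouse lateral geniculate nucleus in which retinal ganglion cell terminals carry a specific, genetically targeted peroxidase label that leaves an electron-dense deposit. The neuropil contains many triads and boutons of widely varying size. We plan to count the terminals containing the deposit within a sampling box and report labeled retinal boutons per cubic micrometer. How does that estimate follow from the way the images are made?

Start with the sources of contrast. Heavy metals stain membranes in cells of every origin. With that contrast alone, an observer must infer where a bouton comes from, classically by its large size and pale mitochondria. In unlabeled blockface images of adult mouse geniculate, that inference falls short, because interneuron dendritic terminals overlap retinal boutons in volume and some have pale mitochondria. Results on this differ among labs, so anyone counting by appearance should check how many of their own pale boutons receive synapses, exclude them, and call the rest putatively retinal.

This stack has a second source of contrast. The deposit forms where the peroxidase is present, and the peroxidase is specific to retinal ganglion cells. A neighboring interneuron terminal may be just as large, and may contact the same dendrite in a triad, but it lacks the label. Neither size nor pallor enters the decision, so the resemblance cannot add it to the count.

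The ordinary counting procedure therefore follows directly.

1. Place the sampling box inside the stack, leaving a margin so that boutons crossing its faces can be inspected.
2. Find every terminal in the box that contains the deposit, whatever its size.
3. Link its profiles across consecutive sections, so that one bouton contributes one count.
4. Include a bouton only if its center lies inside the box, so that large boutons are not favored at the borders. Call the total N.
5. Calculate the box volume V in cubic micrometers by multiplying its width, its height, the number of sections and the section thickness.
6. Calculate the density as N divided by V.

Every bouton in N owes its identity to the label, so there is no need to search it for incoming synapses or to qualify it as putative. Count the labeled terminals as planned and report them as retinal.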